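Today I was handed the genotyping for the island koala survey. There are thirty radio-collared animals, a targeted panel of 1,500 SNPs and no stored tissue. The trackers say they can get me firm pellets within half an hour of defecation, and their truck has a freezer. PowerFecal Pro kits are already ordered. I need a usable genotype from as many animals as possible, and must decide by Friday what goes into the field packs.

My instinct is to freeze pellets and shave off the host cells later, but that could leave most loci blank. I need those cells in buffer before freezing, which should bring call rates close to tissue.

I'll pack wide tubes with 800 µL of CD1. Trackers will add a pellet, shake it without breaking it, remove it and freeze the wash at −20°C. I must emphasise shaking, because soaking barely helps. I'll extract just the liquid within a month. The evidence is slim, so I'll first check missingness and agreement on duplicate pellets.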